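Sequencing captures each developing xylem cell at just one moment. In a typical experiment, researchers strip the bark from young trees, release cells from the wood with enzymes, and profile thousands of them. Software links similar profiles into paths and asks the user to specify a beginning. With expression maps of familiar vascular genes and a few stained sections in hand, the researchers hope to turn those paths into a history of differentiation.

Similarity is symmetric, so a path's direction comes entirely from its root. Choosing the WOX4/PXY/PIN1 maximum assumes that initials were captured and outrank everything else. Both assumptions can fail: initials mostly depart with the bark, and differentiating poplar rays express all three genes. Hybridizing those genes merely repeats the ambiguity, since rays also lie beside the cambium. A destination can thus pass for a source.

An independent anchor must come from cells recognizable by shape. Collect rays, vessels and fibers by laser microdissection and sequence them. For each cluster c and reference k, calculate r(c,k), their transcriptome-wide correlation, and n(c,k), the number of genes upregulated in both at adjusted P below 0.05 and twofold or greater enrichment. Name the endpoints where r and n agree.

Only then orient the paths, following endpoint genes back toward separate ray and fusiform precursors. Ancestry stays provisional without lineage tracing. Other groups have had mixed results, so check your ordering against expression in serial tangential sections.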